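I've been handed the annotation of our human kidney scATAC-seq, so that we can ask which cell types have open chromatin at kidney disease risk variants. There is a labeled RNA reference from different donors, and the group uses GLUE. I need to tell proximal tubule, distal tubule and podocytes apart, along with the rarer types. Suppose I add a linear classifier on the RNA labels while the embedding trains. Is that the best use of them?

These profiles come from separate cells measured by separate assays, and only the RNA side has names. A classifier loss would therefore reward sorting RNA cells. For ATAC labels, it usually brings no clear benefit, and with GLUE it lowers accuracy.

To justify it, I'd need better balanced accuracy than weight zero on held-out annotated ATAC cells, beyond seed noise and with the same readout, plus a check for overconfidence on unmatched types. Lacking that, I'll train GLUE unsupervised and label each cell by its 30 nearest RNA neighbors.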